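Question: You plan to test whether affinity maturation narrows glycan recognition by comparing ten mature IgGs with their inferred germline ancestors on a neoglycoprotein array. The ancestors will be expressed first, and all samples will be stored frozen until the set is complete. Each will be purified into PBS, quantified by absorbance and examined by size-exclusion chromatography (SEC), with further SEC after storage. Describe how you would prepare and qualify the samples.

Model answer: The study counts binding partners, and treats that count as an inherited property of molecules that have been through storage. Physical stress can add partners, probably by aggregating a protein or partly unfolding it. The count then mixes what the sequence encodes with what the sample has endured.

Freezing supplies the stress here, and breadth on the array could be overestimated. If the ancestors happened to suffer more damage, the artifact would mimic exactly the narrowing that is being sought.

Unstabilized frozen IgG can acquire selective-looking glycan signals with scarcely any change in analytical SEC. I would minimize acid exposure during purification, measure concentrations, and profile an unfrozen portion of each antibody promptly. Before any freezing, I would mix four volumes of antibody with one of 1 M trehalose, giving 0.2 M, and correct for dilution. BSA at 1% is also protective, but would interfere with the later SEC. Aliquots of 20 µL would be frozen quickly, held at −80 °C and thawed once.

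I would qualify samples on the array itself. Comparing fresh and deliberately freeze–thawed portions of an anti-protein control should identify its artifact-prone spots. Signals confined to those would be left out of the breadth score unless independently confirmed.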